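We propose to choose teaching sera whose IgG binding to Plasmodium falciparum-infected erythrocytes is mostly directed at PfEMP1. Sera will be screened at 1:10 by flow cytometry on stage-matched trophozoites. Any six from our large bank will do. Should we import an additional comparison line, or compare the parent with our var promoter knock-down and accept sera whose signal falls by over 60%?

The baseline here is a weakened system, and whatever activity survives in one makes the disabled component look less important. A bacterial polymerase mutant similarly understates its stress-signal site's role, possibly because it still binds the signal. This knock-down probably retains surface PfEMP1, understating that antigen's share by 10–20 percentage points.

However, that error could only hurt if you needed exact shares or every qualifying serum. A serum that loses over 60% of its binding is mostly directed at PfEMP1 however much antigen lingers, and overlooking others costs you nothing. Use the knock-down as it is. Subtract backgrounds, divide the drop by the parental signal, and take six that pass.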